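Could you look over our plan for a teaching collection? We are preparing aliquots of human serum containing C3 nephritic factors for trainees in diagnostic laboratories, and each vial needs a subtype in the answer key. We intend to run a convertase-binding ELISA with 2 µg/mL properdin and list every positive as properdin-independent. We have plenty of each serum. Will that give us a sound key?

Most sera that stabilize the convertase only under properdin blockade remain ELISA-positive at 2 µg/mL properdin, which only partly reduces their binding. Your key would call them independent, while a whole-serum functional test would miss them. Mix each 1:1 with normal serum and run hemolytic assays with and without the properdin inhibitor Salp20, using separate healthy donor cutoffs. Stabilization in both conditions means independent, only with Salp20 means inhibited, and only without it means dependent. A properdin titration of binding can add support, but write the key from the hemolytic results.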